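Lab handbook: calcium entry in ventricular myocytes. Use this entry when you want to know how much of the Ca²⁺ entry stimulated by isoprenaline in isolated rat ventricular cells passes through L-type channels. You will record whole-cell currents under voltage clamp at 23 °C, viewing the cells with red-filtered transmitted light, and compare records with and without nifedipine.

Nifedipine can confound Fura-2 imaging of WI-38 fibroblasts, where 1 µM raises the signal by itself. Here you measure cardiac current directly and use no ultraviolet light, so the standard test applies.

1. Make nifedipine fresh and cover its reservoir and tubing, because it is light-sensitive.
2. Use caesium-based solutions and a prepulse to −40 mV, to suppress potassium and sodium currents.
3. Step to 0 mV every ten seconds in vehicle until the current is stable, to obtain a reference.
4. Apply isoprenaline and wait for a plateau, so that stimulation is complete.
5. Add 10 µM nifedipine with isoprenaline still present, and wait for steady block. This dose removes most L-type current.
6. Run time-matched vehicle cells, because rundown can resemble inhibition. Also apply nifedipine to unstimulated cells, to measure their basal drug-sensitive current.
7. Subtract the current in nifedipine from that just before it, and divide by capacitance to allow for cell size.

Report the difference as L-type current density, and compare it between stimulated and unstimulated cells.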